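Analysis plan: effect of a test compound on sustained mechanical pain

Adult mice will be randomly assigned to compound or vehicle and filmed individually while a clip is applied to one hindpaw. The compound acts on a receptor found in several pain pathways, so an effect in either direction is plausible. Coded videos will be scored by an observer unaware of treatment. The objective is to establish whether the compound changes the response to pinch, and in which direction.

**Main outcomes.** We will compare groups on seconds of shaking with the clip on, licking with the clip on, and licking after its removal. Licking during the pinch is insufficient by itself, because shaking can displace it as the response intensifies. A sensitizing compound could then be reported as an analgesic. The period after removal helps resolve this, as sensitized mice tend to go on licking while controls soon stop.

**Recording.** Each video will cover a post-dose baseline without stimulation, 60 seconds of pinch and five minutes after removal. Before the last window is fixed, pilot animals will be used to confirm that it outlasts control recovery.

**Annotation.** The observer will log the onset and offset of all paw-shaking and paw-licking episodes. Each behavior will be reported as duration and bout count per period. Individual licks will not be counted.

**Decision rules.** Increased shaking with prolonged licking after removal will be classed as a heightened response, even when licking during the pinch decreases. A finding of reduced pain will require lower responding, no substitute pain behavior and intact movement.

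**Secondary summary.** The fraction of the clip period spent responding will be (shaking seconds + licking seconds − overlapping seconds) / observed seconds. This unvalidated index can mask an exchange of one behavior for the other and will always appear beside its components.

**Supporting checks.** Baseline footage will show whether dosing itself provokes shaking or licking. Jumping, escape attempts and open-field behavior will be recorded to assess hypervigilance and mobility. Mustard oil will provide a second sustained stimulus to confirm direction. Null results in heat or formalin tests will not be taken to exclude an effect.

**Limitation.** Displacement is a likely explanation resting on narrow evidence, and it may not apply to this compound. We will examine it using per-mouse plots of shaking against licking and timelines of the bouts.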